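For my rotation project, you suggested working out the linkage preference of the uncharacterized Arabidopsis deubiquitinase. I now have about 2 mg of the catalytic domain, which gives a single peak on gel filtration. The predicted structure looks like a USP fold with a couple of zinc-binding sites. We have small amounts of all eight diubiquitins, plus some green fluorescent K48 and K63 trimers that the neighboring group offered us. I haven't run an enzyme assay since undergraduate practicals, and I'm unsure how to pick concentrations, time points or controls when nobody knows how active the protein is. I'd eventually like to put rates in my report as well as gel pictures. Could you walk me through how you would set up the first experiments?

I would start with an enzyme titration, then run the linkage panel. Scout with a little unlabeled K48 and K63 diubiquitin. Try 10 nM, 100 nM and 1 µM enzyme against 0.5 µM dimer, sampling at 0, 5, 20 and 60 minutes at 25 °C, and silver stain to spare your stocks.

Ask which dye is on the gifted trimers. Green could mean FlAsH, which impairs USP54 and might slow your enzyme too, so compare them with unlabeled trimers before relying on them. If the label interferes, stay with unlabeled chains or use TAMRA maleimide on a single C-terminal cysteine of the proximal ubiquitin, since adding enzyme only hides the problem.

Use 50 mM Tris pH 7.5, 100 mM NaCl and 5 mM fresh DTT, leaving out EDTA to protect the zinc sites. Preincubate the enzyme in this for ten minutes, and quench each aliquot immediately in SDS sample buffer. Avoid boiling, which can smear ubiquitin chains.

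Choose a concentration that cleaves about half the better substrate in twenty minutes, then test all eight dimers at 2 to 3 µM. Load about 0.5 µg per lane for Coomassie, or 100 ng for silver. Include no-enzyme lanes, a known enzyme such as USP2 and, eventually, your catalytic cysteine mutant. Many USPs cut most linkages, so little preference would be unsurprising.

For rates, quantify bands in three independent runs and fit substrate loss to an exponential. Dividing that rate constant by enzyme concentration estimates kcat/Km, provided substrate is well below Km. Use the dimers, since each has only one cleavable bond.

If nothing cuts, try 5 µM enzyme for longer and test labeling with ubiquitin propargylamide. An inactive domain may need flanking regions or a partner.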